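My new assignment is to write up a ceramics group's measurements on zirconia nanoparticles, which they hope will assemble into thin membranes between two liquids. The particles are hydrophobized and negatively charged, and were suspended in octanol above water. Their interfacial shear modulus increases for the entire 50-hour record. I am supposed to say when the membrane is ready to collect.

Such curves can arise when octanol absorbs water and destabilized particles rain onto an interface that repels them. Presaturating could therefore strengthen a false membrane signal. That picture comes indirectly from silica, so I must check zirconia myself. I will follow cloudiness and supernatant concentration for 50 hours in dry, damp and saturated octanol, and dry octanol over water, keeping the cell's material and depth. Separately, I will compare pendant drop tension with and without particles. If clouding accompanies unchanged tension, I will report probable sediment and recommend no collection time.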